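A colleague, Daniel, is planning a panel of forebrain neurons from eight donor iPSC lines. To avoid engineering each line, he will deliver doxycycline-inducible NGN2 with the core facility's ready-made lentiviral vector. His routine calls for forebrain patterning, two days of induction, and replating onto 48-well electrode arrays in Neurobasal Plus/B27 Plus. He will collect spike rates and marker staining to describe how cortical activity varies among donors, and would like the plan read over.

I would postpone Plus until a week after replating. In iPSC lines with built-in inducible NGN2, moving directly into that medium gives the neurons a more posterior profile in spite of forebrain patterning. HOXA1 increases markedly and TBR1 transcripts decline, while the cells continue to fire. Waiting seven days largely averts this and still produces active cultures.

The effect has not been established for viral delivery, but waiting is the sensible default. It costs Daniel a little standard medium, whereas his spike rates would give no warning if the whole panel had drifted away from cortex. Since the ingredient responsible is unidentified, the postponement should apply to base and supplement alike.

Once the lines are transduced, I suggest this order of work.

First, he should pattern for six days using LDN193189 at 500 nM, with PD0325901 and IWP2 at 1 µM each. This is what supplies forebrain identity. IWP2 should stay, because XAV939 leaves neural crest partly unblocked. Doxycycline at 2 µg/mL then follows for two days.

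Next, he should spot the cells on PEI-coated arrays at 30,000 per well, alongside wells for staining. The medium should be standard Neurobasal with retinoid-free B27, containing doxycycline at 2 µg/mL, Y-27632 at 10 µM and RO4929097 at 500 nM. After two days he should renew 70% of it, additives included.

Five days after spotting, the cultures get an hour in mitomycin C at 1 µg/mL, then a full replacement with the same retinoid-free base and supplement plus RO4929097 at 100 nM. His two-week staining should include FOXG1 and TBR1, for which engineered lines offer a guide of about 80% positive each.

With those edits the panel can proceed, and all eight donors should receive their first Plus feed on the seventh day after spotting.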